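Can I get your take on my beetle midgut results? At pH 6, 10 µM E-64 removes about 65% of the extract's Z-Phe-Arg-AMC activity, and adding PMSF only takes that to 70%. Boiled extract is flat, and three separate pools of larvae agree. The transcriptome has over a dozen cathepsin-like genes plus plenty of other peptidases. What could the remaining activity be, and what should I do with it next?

My best bet is a trypsin-like serine peptidase. These cleave Z-Phe-Arg-AMC readily, can retain activity at pH 6, and are often poorly inhibited by PMSF, which also decays in water. Your results look sound, and a mostly cysteine peptidase mixture is normal for many beetles.

The next possibility is incomplete cysteine peptidase inhibition, because concentrated gut extract can use up E-64 and some enzymes react with it slowly. Metallopeptidases come third, perhaps cutting the substrate so that an aminopeptidase can release the AMC.

One plate should separate these. Keep 10 µM E-64 throughout and add, separately, 1 mM AEBSF, 100 µM TLCK, 0.1 mg/mL soybean trypsin inhibitor, more E-64 to reach 50 µM, or 1 mM 1,10-phenanthroline. Preincubate for 30 minutes, include solvent controls, and compare initial rates. Inhibition by the first three supports trypsin, especially if the residual activity rises at pH 8 to 9 and persists without DTT. If extra E-64 works, dilute your extract, while a phenanthroline effect points to metallopeptidases.

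If your question concerns cathepsins, simply report the E-64-sensitive rate and move on. If you want the remainder identified, or nothing inhibits it, fractionate by anion exchange and match the resistant peak to your transcriptome by mass spectrometry. Try anterior and posterior midgut separately too, since serine activity is often concentrated posteriorly.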